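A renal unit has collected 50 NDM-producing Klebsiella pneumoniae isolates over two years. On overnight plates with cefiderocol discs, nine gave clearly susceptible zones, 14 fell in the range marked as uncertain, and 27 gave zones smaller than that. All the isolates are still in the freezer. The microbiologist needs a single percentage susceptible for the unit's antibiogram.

Each zone reflects the isolate's susceptibility together with disc potency and, probably, agar iron, which governs cefiderocol uptake. NDM producers often sit near the breakpoint, so susceptible isolates can land within or below the uncertain range. Resolving only the 14 would therefore leave 27 unproven resistant calls, many possibly wrong. Test all 41 by iron-depleted broth microdilution. If k have minimum inhibitory concentrations of ≤2 mg/L, subject to current breakpoints, the percentage susceptible is 100 × (9 + k)/50. Evidence on the error's size is thin, so k must be measured locally.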